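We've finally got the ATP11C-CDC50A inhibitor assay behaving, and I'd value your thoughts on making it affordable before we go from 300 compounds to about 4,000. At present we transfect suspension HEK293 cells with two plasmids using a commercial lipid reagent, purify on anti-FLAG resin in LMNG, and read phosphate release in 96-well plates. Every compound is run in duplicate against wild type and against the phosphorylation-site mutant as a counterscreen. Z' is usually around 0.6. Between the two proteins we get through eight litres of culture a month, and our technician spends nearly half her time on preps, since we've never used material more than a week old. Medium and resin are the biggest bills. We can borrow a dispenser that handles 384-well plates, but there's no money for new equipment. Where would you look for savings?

Start by running the mutant only against hits. An inactive enzyme tells you little about compounds that don't inhibit, and it may take a disproportionate share of your culture. With Z' at 0.6, you can also screen wild type once at about 10 µM and retest hits in duplicate. That cuts 16,000 wells to roughly 4,500 plus controls. A phosphate-spiked, enzyme-free counterscreen catches detection interference better and could replace the mutant, with Na,K-ATPase to check selectivity. If you keep the mutant, check its yield per litre, since phosphorylation-site mutants can express poorly, though yours may be fine in HEK293. If it's far below wild type, try the DGET glutamate-to-glutamine mutant at small scale.

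Next, test freezing. Snap-freeze single-use aliquots in 10 to 20% glycerol, store at -80 °C, and compare PS-stimulated activity and Z' with fresh material after one and four weeks. If they hold, pool one batch for the whole screen and free up your technician. Otherwise, freeze cell pellets and purify as needed.

Then borrow the dispenser. Reactions of 10 to 20 µL should cut enzyme per well about three- to fourfold, and the library fits on 13 plates with controls. Pilot your existing 300 compounds first, allow for dead volume, and keep duplicates if Z' falls below 0.5.

Those changes should shrink both big bills. You can also reuse FLAG resin several times by stripping briefly with pH 3.5 glycine and neutralising promptly. PEI is much cheaper than lipid reagent, but if one or two preps now cover the screen, it may not repay the optimisation.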